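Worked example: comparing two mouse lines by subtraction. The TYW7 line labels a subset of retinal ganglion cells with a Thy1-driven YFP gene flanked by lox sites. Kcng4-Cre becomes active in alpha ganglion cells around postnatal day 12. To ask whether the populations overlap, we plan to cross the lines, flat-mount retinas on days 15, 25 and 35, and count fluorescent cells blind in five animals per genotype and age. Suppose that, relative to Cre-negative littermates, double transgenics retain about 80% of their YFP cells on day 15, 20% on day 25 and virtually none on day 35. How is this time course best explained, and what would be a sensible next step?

The lox sites make this a subtraction experiment: Cre deletes the YFP gene, but existing protein takes time to disappear. Most cells therefore still glow three days after Cre onset, then fade over the following weeks as recombination finishes and YFP is degraded or drops below detection.

Could stray Cre activity erase YFP without true overlap? Excision happens within the cell containing Cre, so occasional leak would remove only a few cells. It would have to reach virtually every TYW7 cell, which fits poorly with a driver selective for alpha cells. Germline or early embryonic deletion would have left little YFP on day 15, and the Cre-negative littermates control for age-related silencing.

The best explanation is that essentially all TYW7 cells belong to the Kcng4-Cre alpha population, although they may be only a subset of it. A sensible next step is to record from and fill YFP cells in Cre-negative mice, using light responses and dendritic stratification to establish which alpha types they are.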